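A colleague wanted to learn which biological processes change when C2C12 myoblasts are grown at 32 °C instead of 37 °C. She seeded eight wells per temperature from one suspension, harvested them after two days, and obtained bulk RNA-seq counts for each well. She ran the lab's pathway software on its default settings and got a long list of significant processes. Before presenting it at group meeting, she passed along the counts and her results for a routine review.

The standard approach, which she followed, is gene-set enrichment analysis (GSEA) with shuffled sample labels, and its weakness is that near-identical cultures can make ordinary sets look enriched. Having eight wells per temperature does not protect her.

The trouble begins with the signal-to-noise score, the difference between group means divided by the sum of their standard deviations. When wells barely differ biologically, counting noise makes up much of that denominator. This noise is proportionally smaller at high counts, so abundant genes that respond to cooling get enormous scores. Shuffled data contain nothing comparable, and a set that happens to hold a few such genes can pass as significant.

Before presenting the list, she should find out whether this happened. She should first run edgeR on the raw counts to estimate dispersions, which measure variation beyond counting noise. Next, she should calculate the scores from median-of-ratios normalized counts, order genes by average count, and make boxplots of the scores in consecutive blocks of 1,000. Dispersions at or below 0.01 point toward trouble, while the plot settles intermediate cases. She can disregard fanning that ends by a few tens of reads.

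Level boxes, together with dispersions mostly above 0.1, would support her original analysis. If the boxes keep expanding, she should replace it with preranked GSEA, supplying every expressed gene with its signed score and permuting gene sets. Selecting the classic, unweighted statistic keeps the extreme values from dominating.

For either result, she should ask whether a handful of high-count leading-edge genes account for each significant process. Size-matched random sets make a useful control, since hardly any should pass a 5% false discovery rate.

Finally, the rerun has its own weakness. Coregulated genes make gene-set permutation too optimistic in a way that random sets cannot detect, and neither scheme is known to be better overall. She should test her headline processes with camera, which accounts for that correlation.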